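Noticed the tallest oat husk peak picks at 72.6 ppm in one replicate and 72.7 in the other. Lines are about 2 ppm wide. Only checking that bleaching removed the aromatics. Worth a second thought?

No. A 0.1 ppm difference is a twentieth of your linewidth, and noise, point spacing or slight phasing differences can easily move a broad maximum that far.

For the bleaching check, overlay the spectra on an unbleached one run the same way and look at about 115 to 160 ppm, with the lignin methoxyl peak at 56 ppm as support. If those have dropped into the noise in both replicates, the aromatics are gone to within the detection limit, and you can carry on.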